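Does a cell that stains for a protein necessarily make it? In flow cytometry, staining permeabilised cells reveals captured surface protein along with internal protein, so recipients of a secreted factor can resemble its source. Any method that merges a compartment with its surroundings can inflate what the compartment seems to contain.

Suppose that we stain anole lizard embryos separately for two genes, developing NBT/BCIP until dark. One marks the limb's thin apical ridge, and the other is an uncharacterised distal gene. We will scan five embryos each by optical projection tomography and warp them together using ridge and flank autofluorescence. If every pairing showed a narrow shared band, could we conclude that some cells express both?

The inference again depends on separating a surface from an interior.

| Cytometry | Limb map |
|---|---|
| Surface protein | Ridge signal |
| Cell interior | Mesenchyme |
| False producer | False coexpression |

In the better-studied limb buds, dark stain hides the ridge's autofluorescence, and its signal maps inward instead of leaving a gap. Weak landmarks and limited resolution are probably responsible. Suspect this in anoles too. The band might be real, but consistency cannot prove it, since every pairing could share the artefact.

Repeat the ridge probe with fluorescent tyramide, omitting glutaraldehyde, which should narrow a false band without necessarily removing it. Compare its depth with the overlap between markers of separate, touching layers. Conclude coexpression only if double-labelled sections show both transcripts in the same cells.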